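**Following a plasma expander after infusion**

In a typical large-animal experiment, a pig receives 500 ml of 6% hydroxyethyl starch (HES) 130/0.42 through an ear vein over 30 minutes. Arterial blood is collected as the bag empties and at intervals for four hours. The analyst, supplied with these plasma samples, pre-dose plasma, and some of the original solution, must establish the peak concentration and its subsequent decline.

Even the earliest post-infusion specimen contains an altered polymer. The proportion of glucose units bearing hydroxyethyl groups rises in the circulation, probably because lightly substituted material is broken down and removed first. Most of this rise occurs while the bag is still running. Enzymatic assays recognize only unsubstituted glucose, so calibration against the original solution understates the peak as well as the tail.

Quantify the entire series with o-toluidine, which responds to substituted units too. Digest the plasma with hot alkali, precipitate the starch with ethanol, hydrolyze it in acid, and neutralize. Prepare infusate standards in the same way and read concentrations from their curve.

Run the enzymatic assay alongside on the same hydrolysates. An o-toluidine excess of roughly 15–30% is expected from the peak through the fourth hour. The peak specimen must therefore never serve to align the assays. The proper agreement control is ice-cold pre-dose plasma, spiked with infusate and worked up without delay.

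This range has a narrow evidence base. For humans, other starches, or rapid boluses, establish the size and timing with paired assays.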